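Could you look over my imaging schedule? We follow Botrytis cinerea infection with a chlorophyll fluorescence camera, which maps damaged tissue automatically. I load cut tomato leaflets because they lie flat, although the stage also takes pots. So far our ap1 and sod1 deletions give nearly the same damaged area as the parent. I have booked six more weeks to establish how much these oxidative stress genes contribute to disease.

Spend that time on potted plants too. Whatever the camera's precision, detached tomato can mask these defects, including that of ap1. Image all strains in parallel on tomato and attached bean, Nicotiana benthamiana and Arabidopsis. Normalise to the parent within host and run, fit strain × host accounting for run and plant, and report hosts separately if supported. Then divide the mutant/parent ratio on RBOHD activation-impaired Arabidopsis by that on normal plants. A confidence interval above one implicates the host's oxidative burst. The host ranking is provisional, so include attached tomato.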